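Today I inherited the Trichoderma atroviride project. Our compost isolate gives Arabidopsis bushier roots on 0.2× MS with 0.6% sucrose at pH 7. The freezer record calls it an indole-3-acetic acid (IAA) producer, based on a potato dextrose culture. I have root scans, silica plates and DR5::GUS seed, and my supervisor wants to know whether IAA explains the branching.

That record only tells me what happens in rich broth. In our dilute medium, the fungus might release no detectable IAA even with plenty of tryptophan, and stimulate roots some other way. My essential comparison is therefore liquid plate medium against potato dextrose broth.

I'll grow both for two days, then move the mycelium into fresh medium, plus or minus 10 mM tryptophan, for two more. Uninoculated flasks will be my blanks. I'll acidify the filtrates to pH 3, extract with ethyl acetate in the dark, and run the concentrates beside IAA in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1).

Position alone could fool me, since other metabolites co-migrate. After van Urk–Salkowski spray and heating, my spot must also share the standard's colour and intensify with tryptophan.

Then the reporter seedlings get 24 hours in each extract, with solvent and IAA for comparison. Live fungus won't substitute, because it can suppress DR5 in primary root tips.

If only broth is positive, I'll try divided plates for volatiles, controlling for carbon dioxide. I still couldn't exclude trace or root-induced IAA.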